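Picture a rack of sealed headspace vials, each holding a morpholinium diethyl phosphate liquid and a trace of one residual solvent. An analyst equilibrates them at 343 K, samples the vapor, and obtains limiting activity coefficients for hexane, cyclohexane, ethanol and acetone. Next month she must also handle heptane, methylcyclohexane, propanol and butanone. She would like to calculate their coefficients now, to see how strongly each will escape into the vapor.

She will probably need two different levels of COSMO-RS. For her alcohol and ketone, the expensive BP-TZVPD-FINE level is the likely winner, as it is for ethers. Give it an alkane in a diethyl phosphate liquid, however, and the answer can be tenfold too large. Standard BP-TZVP errs downward. The inexpensive BP-SVP-AM1 also errs downward, but less, which makes it her starting point for hydrocarbons.

Why doesn't better quantum chemistry win? The interaction model is probably the weaker link. And since the coefficient belongs to the solution, using vials instead of a column changes none of this.

Laboratories do not all find the same ordering, so she should test it on the vials already measured. She runs all three levels, building ions and solutes to match each one. If she enters the ions separately, she makes sure the result is halved exactly once to reach the ion-pair basis. Then she takes ln(predicted/measured) and keeps, for each family, the level with the lowest root mean square. She should still allow for roughly twofold error.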